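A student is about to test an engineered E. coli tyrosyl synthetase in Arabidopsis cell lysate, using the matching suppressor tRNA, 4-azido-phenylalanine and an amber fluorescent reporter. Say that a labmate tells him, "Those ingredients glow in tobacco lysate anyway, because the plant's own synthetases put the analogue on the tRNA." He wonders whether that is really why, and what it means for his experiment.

**Is that explanation settled?**

No. Tobacco BY-2 lysate does give readthrough without added synthetase, but host enzymes loading the analogue is only one possibility. They might instead load an impurity or reduction product.

**Would omitting the analogue reveal such background in Arabidopsis?**

It would not, since background that needs the analogue would vanish along with any enzyme-driven signal.

**What should he do?**

He should run complete (C), no-synthetase (H) and amber-free (R) reactions, subtract a template-free blank, and credit his enzyme only with a reproducible gain, (C − H)/R.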